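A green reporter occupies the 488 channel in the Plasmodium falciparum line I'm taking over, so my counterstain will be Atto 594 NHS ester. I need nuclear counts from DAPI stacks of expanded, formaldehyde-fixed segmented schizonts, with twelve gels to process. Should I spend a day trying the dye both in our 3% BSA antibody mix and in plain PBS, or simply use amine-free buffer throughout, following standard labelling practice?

Standard practice is meant to get dye onto protein, whereas I need contrast between adjoining objects. When a label binds widely, its surroundings during staining may change the pattern as well as the yield, and advice about yield won't tell me which pattern I'll get.

I know of this with DyLight 488 NHS ester in these same cells. Plain PBS makes protein-dense structures stand out, while 3% BSA brings out the red cell, parasite and nuclear membranes. Going straight to plain buffer might therefore lose me the rims and leave me undercounting. But the evidence covers one sulfonated dye and the mechanism is unknown, so my dye may behave differently.

I'll spend the day. Two pieces of one gel will get dye at a starting concentration of 10 µg/mL for 2.5 hours, one in PBS and one in 3% BSA/PBS. I'll judge nuclear rims in single slices, even if the better piece is dimmer. If BSA gives rims, I'll subtract them from DAPI, check for hollowed nuclei and compare the automatic counts with counts by eye before staining the rest.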